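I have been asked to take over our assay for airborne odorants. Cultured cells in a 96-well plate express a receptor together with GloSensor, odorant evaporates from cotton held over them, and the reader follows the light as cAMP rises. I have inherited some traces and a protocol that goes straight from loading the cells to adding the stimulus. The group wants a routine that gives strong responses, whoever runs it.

The protocol never says how much liquid stays on the cells, and I need to fix that first. On transport grounds I would leave very little. But that reasoning assumes the cells and reporter work just as well afterward, and thinning the layer actually weakens the response. At 20 µL I should expect only about a third of the peak available at 50 µL. Drying, osmotic stress and loss of substrate are all plausible, though the cause is unsettled.

I will therefore specify 50 µL, pipetted identically into samples and controls. Otherwise, one person's heavier aspiration could pass for a weaker receptor.

That figure has limited support and may be below the optimum, so I will check it in 10 µL increments, going higher while the cotton clears the liquid. For each volume, I will subtract matching unstimulated wells at every time point, divide by the corrected peak at 50 µL, and compare peaks over at least three independent runs.

I also want parallel wells given forskolin directly, at one final concentration. If those fade at low volume too, I should look to the cells or reporter.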